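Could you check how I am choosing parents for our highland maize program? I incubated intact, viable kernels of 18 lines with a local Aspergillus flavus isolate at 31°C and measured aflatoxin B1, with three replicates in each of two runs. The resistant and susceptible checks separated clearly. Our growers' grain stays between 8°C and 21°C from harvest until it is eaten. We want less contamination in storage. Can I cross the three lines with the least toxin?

A living kernel's resistance depends on temperature. A line that resists at 31°C can become as contaminated as a susceptible one at 35°C, where the fungus still makes plenty of aflatoxin, so parents intended for hot regions need a second, hotter screen.

Your growers' grain never exceeds 21°C, so that heat stress does not arise and your existing assay is appropriate. Compare the lines on log-transformed toxin values, allowing for run, and confirm that your three are low in both runs. Then go ahead with the crosses.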